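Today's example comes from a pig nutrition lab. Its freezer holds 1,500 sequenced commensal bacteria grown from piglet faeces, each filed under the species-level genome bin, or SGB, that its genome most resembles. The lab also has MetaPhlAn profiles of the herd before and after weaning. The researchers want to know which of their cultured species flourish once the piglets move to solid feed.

Each number in those profiles begins with reads landing on marker genes, a small selection chosen to represent each SGB. The freezer labels came from comparing whole genomes. Now imagine a lineage that resembles bin A overall but carries bin B's markers. Every isolate is filed under A, while its abundance appears under B. Using the same database release won't cure that, and inspecting only weak matches can miss it.

So we show the profiler genomes we already know. Pick a few at random from every bin, plus all those that missed the similarity cutoff. Turn each into simulated reads, at about tenfold coverage and the herd's read length, and profile it alone with the identical software, database and settings.

If A's isolates all come back as B, relabel that whole bin B. If the answers are mixed, test each member. Genomes that missed the cutoff take the profiler's label, if it offers one. Only then do you look at weaning. How often will labels change in pigs? No general rate is established, so your own comparison has to tell you.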